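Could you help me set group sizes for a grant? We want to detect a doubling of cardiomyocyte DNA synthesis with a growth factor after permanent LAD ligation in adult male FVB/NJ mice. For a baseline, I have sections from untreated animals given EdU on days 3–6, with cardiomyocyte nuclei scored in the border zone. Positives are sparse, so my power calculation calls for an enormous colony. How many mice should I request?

Replace the baseline before calculating. Cardiomyocyte DNA synthesis in this model peaks around days 12–15, and first-week injections capture roughly a tenth as much or less, inflating your animal requirement. Give a pilot group 200 µg EdU intraperitoneally daily on days 12–15 and harvest on day 17. Provisionally plan for a border zone rise from about 0.5% to 1%, scoring at least 5,500 cardiomyocyte nuclei per mouse. Then calculate group sizes from the pilot's variation between animals. Evidence for the exact timing is thin, so budget for a days 16–19 group too.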